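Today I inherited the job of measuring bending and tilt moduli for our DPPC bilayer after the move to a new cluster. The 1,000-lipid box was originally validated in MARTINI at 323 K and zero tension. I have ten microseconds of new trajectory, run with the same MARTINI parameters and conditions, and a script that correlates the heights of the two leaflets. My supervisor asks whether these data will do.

I should keep this box and run the usual analysis. A validated size becomes suspect when a change of force field or composition lowers qd, the wavevector beyond which the leaflets stop undulating together. Moving DPPC to CHARMM36 would lower it from about 1.1 to 0.82 nm⁻¹ and call for roughly 1,800 lipids. My production run uses the very model that was validated, so its window still applies.

With about 0.63 nm² per lipid, the side L is 17.7 nm. The magnitudes below 0.9qd are 0.35, 0.50, 0.71 and 0.79 nm⁻¹, with another at the edge. Four are enough for three parameters.

I'll Fourier transform the two phosphate surfaces, form C = Re⟨h₊h₋*⟩, and fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴]. As always, qd stays free alongside the bending modulus κ and tilt modulus κθ, and its fitted value sets the final window. Then I'll get errors by comparing wavevectors of equal magnitude and shifting the fitted range, and report both moduli as MARTINI values.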